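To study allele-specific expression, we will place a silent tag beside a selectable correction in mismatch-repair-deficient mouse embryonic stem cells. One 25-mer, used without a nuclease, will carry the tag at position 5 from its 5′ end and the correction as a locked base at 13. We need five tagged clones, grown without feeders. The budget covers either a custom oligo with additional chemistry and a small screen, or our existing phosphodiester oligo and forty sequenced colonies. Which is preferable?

The reviewer writes: The choice turns on how reliably an unselected passenger travels with the change that you select. Being on one molecule guarantees little if the cell cuts that molecule before incorporating it. Anything beyond the cut is lost, and the colony grows just as well.

Your tag lies within the six to eight bases that seem to be removed by an endonuclease once the oligo anneals. With the existing backbone, expect roughly one tagged colony in ten. Forty colonies would more likely than not leave you short, and you would need about eighty to be reasonably sure of five.

Buy the custom oligo, but specify where its chemistry goes. Three consecutive phosphorothioates belong immediately 3′ of the tag, at 5–6, 6–7 and 7–8, with phosphodiesters elsewhere. That arrangement can bring retention to around nine in ten. The same three bonds at the 5′ terminus give no gain, and between positions 8 and 11 they give about half, probably because a cut can still fall between tag and block.

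The evidence comes from a single reporter, so estimate retention at your gene in a pilot. If it is at least 70%, sequence ten colonies and keep some spares.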